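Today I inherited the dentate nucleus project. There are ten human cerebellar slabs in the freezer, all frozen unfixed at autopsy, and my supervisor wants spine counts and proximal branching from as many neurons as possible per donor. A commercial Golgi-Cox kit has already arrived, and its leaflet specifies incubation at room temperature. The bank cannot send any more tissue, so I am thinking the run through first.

I should depart from the leaflet on temperature. Once thawed, these slabs will autolyse in a warm jar, leaving perhaps a quarter of the neurons I could otherwise see. I will drop 3 mm pieces, still barely thawed, into cold kit solution and keep them in ice water, in darkness, for 30 days, with chilled changes on days 1, 8, 15, 22 and 28. Losing some distal reach is acceptable for proximal measurements. Since this approach has had little replication, I will first try two adjacent offcuts, one iced and one warm.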